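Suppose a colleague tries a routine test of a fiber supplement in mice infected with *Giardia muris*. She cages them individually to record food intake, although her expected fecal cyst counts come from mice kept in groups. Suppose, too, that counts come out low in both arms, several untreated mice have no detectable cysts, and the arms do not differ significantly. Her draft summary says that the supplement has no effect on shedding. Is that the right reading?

That reading would go beyond the data. Controls that barely shed give a supplement little to reduce, whether it works or not.

Housing is one suspect. Dexamethasone-immunosuppressed mice given *Cryptosporidium parvum* shed less often and far less heavily alone than in groups. The cause is unknown, and for *Giardia* this is only a risk to check. In any infection model, though, planning figures should come from controls housed as the experimental animals will be.

To check, she should run six to eight singly housed infected controls beside at least three control cages of four. She should randomize mice from one shipment, use one cyst batch, and count blind through peak shedding. If the singles shed enough to reveal her target reduction, she can house all arms singly. If both sets shed poorly, she should examine the inoculum and the counting method.

Until she knows, her default should be equal-sized groups, with pellets taken from each mouse and with intake, randomization and analysis handled by cage. She should report the first attempt as inconclusive and run the housing check.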